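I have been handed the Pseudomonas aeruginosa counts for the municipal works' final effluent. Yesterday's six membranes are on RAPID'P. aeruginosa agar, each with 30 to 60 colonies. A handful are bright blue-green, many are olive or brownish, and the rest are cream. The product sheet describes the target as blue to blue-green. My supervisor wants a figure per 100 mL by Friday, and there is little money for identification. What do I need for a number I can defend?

Following the sheet would mislead me. In effluent, most real P. aeruginosa are brown-tinged, while purely blue or green colonies are mostly other organisms. Nor does growth on a filter prove growth on the agar itself. I will restreak every blue, green or brown colony directly on the same medium, incubate at 41.5 °C for 21 ± 3 hours, and count those returning in these colours. Roughly a quarter should fail, almost all of them non-targets, so this is cheap confirmation. The evidence is limited, so I will spend my identification budget checking some survivors and failures, backed up on non-selective agar.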